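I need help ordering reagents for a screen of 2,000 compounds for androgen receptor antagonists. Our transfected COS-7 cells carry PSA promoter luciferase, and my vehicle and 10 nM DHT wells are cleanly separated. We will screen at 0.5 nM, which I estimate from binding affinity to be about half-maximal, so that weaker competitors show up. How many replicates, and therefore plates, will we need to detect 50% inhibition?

Hold the order until you have measured the signal at your screening dose. PSA can remain almost uninduced through 1 nM despite tight DHT binding, leaving nothing to inhibit. Labs disagree on this, so check vehicle and 0.5, 1, 2, 3, 5, 10, 30 and 100 nM yourself. Choose a measured half-maximal dose, or validate a more sensitive tandem-element reporter if 0.5 nM is essential. Then run a control plate under those conditions. Half the gap between DHT and vehicle is the effect to detect, and that plate's scatter supplies the variance for calculating replicates.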